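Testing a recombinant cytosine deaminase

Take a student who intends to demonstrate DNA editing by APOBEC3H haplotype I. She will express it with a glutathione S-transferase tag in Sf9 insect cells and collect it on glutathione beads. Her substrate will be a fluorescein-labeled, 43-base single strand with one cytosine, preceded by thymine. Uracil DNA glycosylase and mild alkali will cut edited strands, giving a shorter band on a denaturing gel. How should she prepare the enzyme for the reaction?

Ordinarily one elutes the protein and tests the eluate, but that gives a false negative here. This Sf9 fusion is active on glutathione beads and shows no detectable activity after elution, for reasons that remain unexplained.

The student should suspend the washed beads as a 50% slurry in reaction buffer, add DNA to 100 nM and incubate for two hours, initially at 37°C, before cleavage and electrophoresis. Beads carrying the inactive E56A mutant control for contaminating activity. Because bound enzyme weakens during storage at 4°C, she should assay the beads as soon as they are washed.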